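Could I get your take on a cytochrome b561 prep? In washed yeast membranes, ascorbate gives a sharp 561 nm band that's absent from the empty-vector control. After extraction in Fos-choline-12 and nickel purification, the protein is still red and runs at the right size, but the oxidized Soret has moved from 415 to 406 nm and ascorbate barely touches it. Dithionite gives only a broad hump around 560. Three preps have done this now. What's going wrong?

My best bet is that Fos-choline-12 is partly unfolding the protein and disrupting its bis-histidine heme ligation. The blue-shifted Soret, loss of ascorbate reduction and broad dithionite band all fit. Displaced heme can stay in the micelle, so red protein isn't necessarily native.

1. Change the detergent first. Extract fresh membranes in 1% DDM for an hour at 4°C and purify in 0.03%, with 150 mM NaCl and 10% glycerol near pH 7.2. Accept a lower yield, since exchanging detergent afterward may not reverse the damage.
2. If the damage occurs on the column, suspect lipid stripping or imidazole exposure. Shorten the washes, add about 0.05 mg/mL lipid and desalt immediately after elution.

To tell these apart in an afternoon, extract small aliquots in Fos-choline-12, DDM and LMNG, then spin at 100,000 g. Scan each supernatant before reduction, after 10 mM fresh, neutralized ascorbate, and after dithionite. Compare the ascorbate-reducible fraction with that of your membranes, and repeat the next morning. Loss in the extract implicates the detergent, while loss only after nickel implicates the column step.

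Scale up whichever condition keeps the 415 nm Soret and sharp 561 nm band. If none does, try SMA or DIBMA extraction to retain native lipids. Hold off on adding hemin, which would bind nonspecifically and muddy the spectra.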